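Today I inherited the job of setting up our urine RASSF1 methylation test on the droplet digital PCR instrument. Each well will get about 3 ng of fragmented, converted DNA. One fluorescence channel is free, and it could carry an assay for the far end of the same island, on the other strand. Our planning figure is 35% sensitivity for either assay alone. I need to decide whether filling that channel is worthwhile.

I should pilot both assays, count either as positive, and budget for about 51% sensitivity. Independence gives 0.35 + 0.35 − 0.35², or 58%, and I retain roughly 0.7 of the gain above 35% because both depend on tumor shedding. Sharing an island does not make them redundant, since different regions and strands are separate templates, and droplets cannot count a rare molecule that never entered the well. False positives will also build up, so controls get the same arithmetic. The 0.7 is weakly established, and patient urine must show whether it holds here.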